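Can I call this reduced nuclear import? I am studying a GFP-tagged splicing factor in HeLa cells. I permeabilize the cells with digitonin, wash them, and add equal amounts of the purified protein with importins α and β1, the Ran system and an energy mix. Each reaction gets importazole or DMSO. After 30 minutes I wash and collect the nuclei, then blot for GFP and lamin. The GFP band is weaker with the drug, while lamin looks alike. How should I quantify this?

**Best answer:** Your cargo is purified protein, and you pipette the same amount into each reaction. Its supply does not depend on the cells, so the ordinary comparison of nuclear signals is the right one.

That comparison can mislead when living cells are making the cargo from a transfected plasmid. There, importazole can lower the total amount within three hours, weakening both nuclear and cytosolic bands. One then needs a non-nuclear protein with the same tag, and a nuclear loss greater than the general decline. The effect has limited support and varies between labs, so anyone using transfected cells should check whole lysates for both constructs. Your reactions involve no ongoing expression for the drug to reduce, and you can proceed as usual.

1. Run drug and DMSO samples on one blot, with exposures in the linear range. Make sure that the reactions contained the same final DMSO concentration.
2. Include a reaction without importins or energy mix. This shows how much cargo sticks to the cells or enters nuclei unaided.
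3. Divide each GFP band by its lamin band to allow for differences in nuclear recovery. Subtract the corresponding value for the background reaction, and call the result N.
4. Calculate the fraction of import remaining as N_drug / N_DMSO. Percentage inhibition is 100 × (1 − N_drug / N_DMSO).
5. Confirm that the nuclear envelopes are intact in both conditions, for example by exclusion of a large fluorescent dextran. While at the microscope, check that the GFP is inside the nuclei and not just at their rims.
6. Repeat with at least three independent cell preparations, and report each value along with the mean.

If the decrease is reproducible, you can report that importazole inhibits nuclear import of your splicing factor in this assay. No correction for falling expression is needed.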